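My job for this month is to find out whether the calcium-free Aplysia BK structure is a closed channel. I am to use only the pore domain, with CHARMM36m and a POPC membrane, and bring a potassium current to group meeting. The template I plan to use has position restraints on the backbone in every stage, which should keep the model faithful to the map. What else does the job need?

Thinking it over, I can't use that template for production. This pore conducts like an open one when its inner helices are pinned, so I would be choosing my answer in the input file. Left alone, the helices edge inward, hydrophobic side chains face the cavity, and much of the water goes. The current ends up roughly tenfold lower.

So my restraints stop at 50 ns. Next comes 200 ns of free relaxation at zero voltage, and I mustn't treat an RMSD near 0.2 nm as a failure. Then I'll run ten free replicas, each 0.5 µs or longer, at 300 mV with 1 M potassium.

I also need the open structure on the identical schedule. It keeps conducting when freed, and without it I couldn't interpret my water counts, because even a barely conducting cavity isn't empty. Both systems get dummy atoms throughout, weakly repelling just the lipid tail carbons from the cavity.

The compaction might come from the missing sensors or the force field, so I won't claim a physiological mechanism. I'll edit the template today and present the two unrestrained currents side by side.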